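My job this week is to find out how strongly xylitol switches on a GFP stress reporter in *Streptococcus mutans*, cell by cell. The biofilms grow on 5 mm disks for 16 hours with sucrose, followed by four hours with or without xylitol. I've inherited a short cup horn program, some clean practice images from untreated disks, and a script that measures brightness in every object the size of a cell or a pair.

The practice images can't tell me whether xylitol disks will come apart. Stress can strengthen these biofilms within hours, apparently because newly made GbpC lectin grips the glucan already present. My script would reject the leftover aggregates, possibly losing the brightest responders and understating induction. That bias is an inference, so I'll look at what gets rejected.

Above all, I need to set the sonication by whichever group holds together longest. I'll put treated and untreated pilot disks in 750 µl of buffered saline each and try 4, 8, 12 and 16 cycles, 10 seconds on and 10 off, at full amplitude with the horn ice-cold. Twelve is a reasonable first guess.

In at least three transmitted-light fields per sample, I'll divide the area of objects bigger than a pair by total cell area, bearing in mind that this underrates thick clumps. The fewest cycles that make this fraction similarly low in both groups becomes my program for all disks, provided controls keep their fluorescence and viability.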